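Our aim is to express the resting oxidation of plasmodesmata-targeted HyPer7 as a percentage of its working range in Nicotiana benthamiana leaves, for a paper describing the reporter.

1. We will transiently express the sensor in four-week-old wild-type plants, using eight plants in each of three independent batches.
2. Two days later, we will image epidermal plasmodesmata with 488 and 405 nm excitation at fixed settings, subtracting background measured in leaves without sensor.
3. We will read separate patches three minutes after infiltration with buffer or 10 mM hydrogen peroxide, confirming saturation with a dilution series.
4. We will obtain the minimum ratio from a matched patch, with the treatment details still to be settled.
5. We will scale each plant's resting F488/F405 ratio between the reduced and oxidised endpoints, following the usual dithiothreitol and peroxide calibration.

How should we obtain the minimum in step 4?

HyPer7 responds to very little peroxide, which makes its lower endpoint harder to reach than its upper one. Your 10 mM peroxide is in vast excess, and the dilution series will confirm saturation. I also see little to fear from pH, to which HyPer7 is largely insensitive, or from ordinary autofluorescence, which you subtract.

The question for the lower endpoint is whether anything in these leaves would stop dithiothreitol from reducing the sensor. A strong reductant can disturb redox metabolism and provoke peroxide production, so I would be wary in plants whose antioxidant systems or defence signalling had been altered. It would matter especially if different genotypes were each scaled to their own minimum. Here the plants are all wild type, with no prior stress treatment, and you want a percentage of the reporter's working range. That is the ordinary setting for this calibration, and I see no reason to replace it.

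Infiltrate the matched patch with fresh 10 mM dithiothreitol in the same buffer, and read it at three minutes with the same settings as the buffer and peroxide patches. Confirm that its ratio falls below that of the buffer patch, which needs no extra material. Then use it as the minimum for that plant and scale the resting ratio as planned in step 5.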